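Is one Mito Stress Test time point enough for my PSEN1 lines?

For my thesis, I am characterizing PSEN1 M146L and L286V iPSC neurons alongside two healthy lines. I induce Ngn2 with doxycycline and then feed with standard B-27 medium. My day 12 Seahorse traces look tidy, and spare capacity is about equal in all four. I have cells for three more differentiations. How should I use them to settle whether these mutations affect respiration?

The natural move is to repeat the same run for more replicates, but that could simply reproduce a false negative. Standard B-27 contains catalase, superoxide dismutase, glutathione and vitamin E, which probably relieve the very stress that separates the genotypes. Change the medium first, and then extend the timing.

**Culture.** After five days of induction, remove doxycycline and put all four lines in Neurobasal Plus with **2% B-27 minus antioxidants**. This is your primary condition. Supplement it with CultureOne and GlutaMAX (1% each), BDNF and GDNF (20 ng/mL each), ascorbic acid (200 µM), dibutyryl-cAMP (300 µM) and laminin-511 E8 (0.5 µg/mL). Change it every third day. Grow sister wells that differ only in receiving complete B-27.

**Timing.** Run plates at days 12 and 20. Neurons made with Ngn2 alone may not separate until the later date, so an early match settles nothing. Adding miR-9/9* and miR-124 during induction can expose the deficit by day 12. Pick a vector lacking Bcl-xL, which could also mask stress.

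**Measurement.** Use assay medium containing 10 mM glucose, 1 mM pyruvate and 2 mM glutamine. There is no need to restrict glucose. Deliver 1 µM oligomycin, then FCCP optimized around 0.5 µM, then 0.5 µM rotenone and antimycin A. Basal respiration is the last baseline reading minus the final reading, and maximal is the FCCP reading minus the final reading. Your endpoint is maximal divided by basal.

**Checks.** Count nuclei, stain for maturation markers, and compare the proportion of CellROX-positive neurons. If the healthy lines deteriorate, give all four the same shorter withdrawal.

Support for this approach is thin and other groups' experience is mixed, so use your first differentiation to gauge the effect in both media. Any shortfall belongs in your thesis as a vulnerability when antioxidant support is reduced.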